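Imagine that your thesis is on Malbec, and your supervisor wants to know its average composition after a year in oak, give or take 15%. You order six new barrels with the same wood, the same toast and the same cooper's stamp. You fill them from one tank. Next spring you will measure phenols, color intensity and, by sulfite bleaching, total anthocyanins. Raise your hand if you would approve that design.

For phenols and color, I would too, since their coefficients of variation sit near 3%. But those anthocyanins are what remains after subtracting two similar readings, and their barrel-to-barrel CV can be 30–50%.

So size each measure separately. Solve n = (t × CV/15)², using the 95% t for n − 1 degrees of freedom. Put in 37%, and your six barrels become twenty-six.

Before buying more or abandoning anthocyanins, compare your assay with HPLC or the pH-differential method on similar year-old barrels. Those can give 3–10% elsewhere. We don't know why, and evidence is slim, so check.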